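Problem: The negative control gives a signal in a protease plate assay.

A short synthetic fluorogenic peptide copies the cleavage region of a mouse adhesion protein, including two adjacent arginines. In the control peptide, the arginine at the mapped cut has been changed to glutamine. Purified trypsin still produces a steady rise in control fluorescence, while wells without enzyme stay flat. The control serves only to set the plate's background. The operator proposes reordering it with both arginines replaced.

Solution: Order the peptide with both replacements, because trypsin is probably cutting after the remaining arginine. Sparing that neighbor matters when a mutant protein must still work in a knock-in animal, where an extra substitution can cause defects resembling deletion of the gene. A peptide used only to set background has no biological job to lose. Choose uncharged replacements, confirm that no other arginine or lysine remains, and check solubility. Accept the new control if its traces with and without trypsin match while the original substrate still gives a rising signal.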